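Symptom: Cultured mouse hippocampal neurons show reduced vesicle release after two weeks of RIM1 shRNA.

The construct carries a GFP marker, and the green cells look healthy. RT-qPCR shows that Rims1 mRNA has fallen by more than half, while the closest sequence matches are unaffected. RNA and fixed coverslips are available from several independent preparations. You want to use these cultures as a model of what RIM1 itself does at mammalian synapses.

Possible cause: Other release proteins may have declined too. In fly motor neurons, prolonged Rbp RNAi can remove around half of unc-13 mRNA, deplete its protein almost as much as direct targeting, and reduce cac and Rim. Checking Rims1 and its sequence matches would overlook an equivalent change. The evidence is limited to one fly neuron class, so test for it in your cultures.

Procedure:

1. Make the partners your main measurements. Include any whose loss could mimic the phenotype, such as Unc13a, Rims2, Rimbp2, Cacna1a and Cacna1b. This choice matters more than any later refinement.

2. If you will interpret firing, add potassium channels and their modulators, which may shift in compensation. Include other neuronal transcripts to detect a general decline.

3. Confirm comparable expression of GFP and any other transgene, measuring each separately.

4. Sort GFP-positive neurons and compare them with sister cultures given a non-targeting hairpin in the same vector at the same dose. If possible, run the whole panel on an Unc13a knockdown to benchmark partner loss and see whether the effect runs both ways.

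5. Compute E^(control Ct − knockdown Ct) for each gene, where E is its per-cycle amplification factor. Divide by the geometric mean of this quantity for references verified as stable. Use variation between preparations to choose a sample size that resolves a 30–50% reduction. Avoid a fixed knockdown threshold, because losing half a transcript can accompany severe release failure.

6. Accept a partner as intact only if its confidence interval excludes a meaningful reduction. Check decreases on the coverslips by summing partner fluorescence within each Bassoon-marked active zone.

7. If a partner is reduced, describe the model as a combined perturbation. Use a non-overlapping shRNA or a mutant to distinguish biological coupling from off-target silencing. To apportion the release defect, restore the partner or find a RIM1 perturbation that spares it.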